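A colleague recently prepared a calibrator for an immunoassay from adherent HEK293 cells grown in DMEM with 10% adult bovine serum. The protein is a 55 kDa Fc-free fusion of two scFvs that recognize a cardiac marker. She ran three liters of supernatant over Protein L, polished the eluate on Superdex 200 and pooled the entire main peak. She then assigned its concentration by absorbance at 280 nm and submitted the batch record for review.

Hold the batch, assay the Protein L eluate for bovine IgG, and remove any appreciable amount with Protein G. Absorbance counts every protein, so contaminants would inflate the calibrator's assigned value. Although Protein L is described as not binding bovine immunoglobulin, eluates from plasma can contain IgG, albumin–product complexes and a kappa-chain species that sizing fails to separate from monomer. The evidence is narrow, and this medium has only about a tenth of plasma's IgG, so her own measurements should decide.

1. Load clarified supernatant directly onto Protein L. The 50% saturated ammonium sulfate precipitation used for plasma is usually unnecessary here.
2. Wash, elute with acid, neutralize and exchange into PBS at pH 7.2. Measure bovine IgG by ELISA.
3. If IgG is appreciable, verify on a small sample that the fusion does not bind Protein G. Then apply the rest and retain the flow-through. Expect roughly nine-tenths of the IgG to be removed. Protein A is a poorer choice because it tends to remove less and can bind VH3-family fragments.
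4. Repeat the ELISA, convert concentrations to masses, and report removal as 1 − (IgG mass after / IgG mass before). Report product recovery as well.
5. Resolve aggregates, dimer and monomer on Superdex 200, keeping the fractions separate.
6. Run about 500 ng of each on a silver-stained, nonreducing 8% gel to distinguish 50 kDa kappa material from the fusion. With reduction, disulfide-linked light chains should appear near 25 kDa and intact fusion near 55 kDa.
7. Identify product and albumin by blot or ELISA, since they migrate similarly without reduction. Recombinant Protein G usually lacks the albumin-binding domain and cannot be trusted to clear the complexes.
8. Combine the least contaminated monomer fractions, omitting the dimer shoulder, where albumin is more abundant. Then reassign the concentration.

If kappa chains remain, check for assay interference with an antigen-negative control, and treat the absorbance value as an overestimate of product.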